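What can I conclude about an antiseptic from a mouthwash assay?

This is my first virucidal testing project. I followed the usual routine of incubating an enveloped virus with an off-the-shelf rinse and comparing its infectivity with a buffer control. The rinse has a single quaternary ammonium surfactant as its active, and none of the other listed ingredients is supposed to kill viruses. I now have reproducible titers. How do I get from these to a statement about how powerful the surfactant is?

Best answer: You need another experiment, with the surfactant on its own. Knowing that the other ingredients kill nothing leaves open whether they get in the active's way. Cetylpyridinium chloride (CPC), for instance, works less well with the common preservative benzoate. The shortfall can run to orders of magnitude in surviving virus, and it will reproduce just as nicely as an unbiased result.

Start with the small print. Your active is positively charged, so aromatic or hydrophobic anions are the likeliest troublemakers. Percentages can hide a molar excess, so convert them using mM = 10,000 × percent (w/v) / molecular weight.

Next comes the part that answers your question. Prepare the pure active at the rinse's strength, then versions with each suspect put back individually. Assay these together with the rinse and, if you can, a blank formulation lacking the active. Use one pH, one soil load and one contact time throughout.

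When time is up, separate virus from surfactant straight away. A size-exclusion spin column works. Find out for each formulation how much virus is recovered and how toxic the eluate is to cells, because those determine how much killing you can see.

Put your controls through the same handling and work out log10(control titer / treated titer). The pure solution gives the potency you wanted. Any additive that pulls that number down by more than replicate noise is antagonizing it. If you detect no virus either with or without the additive, use less time or a dilution before clearing it of blame.

Finally, check your homemade mixture against the bottle. A mismatch points to another interaction or a different amount of active.

If you cannot do more bench work, report the rinse's performance only. If it pairs CPC with benzoate, add that CPC alone probably does better and recommend testing that directly. Avoid guessing how much better, since the evidence is sparse, in vitro and confined to one strain.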